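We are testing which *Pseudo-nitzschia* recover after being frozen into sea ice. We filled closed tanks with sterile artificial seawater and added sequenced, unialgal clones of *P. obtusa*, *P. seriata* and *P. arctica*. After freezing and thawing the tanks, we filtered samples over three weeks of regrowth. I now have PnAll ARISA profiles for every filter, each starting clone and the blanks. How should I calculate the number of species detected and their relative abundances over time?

The ordinary calculation, counting species peaks and dividing by total signal, suits this experiment.

It becomes misleading with natural polar ice or seawater. There the PnAll primers also amplify *Fragilariopsis oceanica*, whose 190 bp product adds a false species and shrinks every true proportion, and unidentified peaks may come from other genera. Your tanks began with sterile artificial water and three known clones, so those other diatoms have no source. You can proceed as follows.

1. Compare each clone's measured peak with the length from its sequence to establish your instrument's offset. Allow for *P. arctica* running 1 bp longer than its sequence predicts.
2. Correct the tank profiles and bin them at 1 bp resolution. Expect *P. obtusa* at 147 bp, *P. seriata* at 150 or 151 bp and *P. arctica* at 178 bp.
3. Check that the blanks are clean, and apply one detection threshold throughout. Use the same measure of signal, such as peak height, for every profile.
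4. Count the species detected on each filter. If *P. seriata* gives both sizes, add their signals and count it once.
5. Divide each species' signal by the total for that filter. Because all the algae present are targets, this total is already the right denominator. A successful run with no peaks has zero detected richness and undefined proportions.
6. Plot the proportions through time for each tank, treating tanks as your replicates.

Describe the results as shares of amplified ITS1 copies, since species can differ in copies per cell. A rising share means that a species is gaining relative to the others, which does not by itself establish that its cell numbers rose. No correction for other genera is needed.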